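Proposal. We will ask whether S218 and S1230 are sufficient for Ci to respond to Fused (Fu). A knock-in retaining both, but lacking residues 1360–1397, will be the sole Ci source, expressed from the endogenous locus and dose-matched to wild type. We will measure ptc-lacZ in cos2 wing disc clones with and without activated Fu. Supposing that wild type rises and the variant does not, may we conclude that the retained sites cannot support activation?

Review. Most readers would ask whether overexpression distorts the response, but the dose-matched endogenous knock-in answers that.

My concern is that sufficiency is being tested in cells from which another component has been removed. What is enough in a complete system may not be enough in a depleted one. A negative result then cannot separate useless remaining parts from useful parts that need assistance.

The truncation discards the Fu site S1382, and the clones discard Cos2. The design is thus tilted towards a negative answer, and you could dismiss S218 and S1230 even if they support a good response in ordinary cells.

Your supposed outcome is what I would predict from the lost site. In the absence of Cos2, Fu remains a strong activator of intact Ci, yet variants missing a cluster stay flat or decline, even those that are hyperactive and otherwise very responsive. Cos2 probably helps Fu act through a partial set of sites. Why activity declines is unknown, and the evidence is not broad.

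Restrict the conclusion to cells lacking Cos2, and add smo clones that retain it, with and without Fu. A rise there would show that the truncated protein can respond. To assign that response to S218 and S1230, change them to alanine in the truncated protein and see whether it disappears, since S286/T294 also remain.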